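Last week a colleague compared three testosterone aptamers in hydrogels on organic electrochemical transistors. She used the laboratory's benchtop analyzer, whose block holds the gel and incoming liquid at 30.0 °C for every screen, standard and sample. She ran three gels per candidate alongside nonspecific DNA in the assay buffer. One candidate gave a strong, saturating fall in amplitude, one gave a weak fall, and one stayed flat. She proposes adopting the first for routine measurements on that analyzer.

Choosing the best responder at one temperature is the standard approach, and its weakness appears when the sensor is later used at another. An aptamer's signal can disappear or reverse while it still binds, apparently because temperature changes how it refolds. The evidence is limited to a couple of cortisol aptamers, but it justifies assigning polarity at several controlled temperatures whenever a device will warm or cool in service.

This device will do neither. The block holds screening, calibration and samples at 30.0 °C, so she has already compared the candidates under the only condition that matters. Her choice is sound, and a temperature series is unnecessary. Testosterone's lack of charge is no reason for doubt either, since neutral ligands can produce signals in dilute aptamer gels at physiological salt, evidently through capacitance.

She should finish the calibration in the ordinary way.

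1. Keep at least three gels of the chosen aptamer, with nonspecific DNA controls at the same loading and in the same buffer.
2. Repeat ligand-free readings in the analyzer until the on–off amplitude is stable, and call that value ΔV₀.
3. Add testosterone standards from low to high, allowing 15 minutes for each, and record the amplitude ΔV.
4. Calculate R = ΔV − ΔV₀, leaving the falls as negative numbers. Confirm that they clearly exceed any control response and agree with the transfer curve shifts.
5. Fit R = Rmax·c/(KD + c), where c is free testosterone. Report KD as an apparent value for the immobilized aptamer.
6. Convert sample readings with c = KD·R/(Rmax − R), diluting any that approach saturation and correcting for the dilution.

Her report should state that the calibration applies at 30.0 °C. It should describe the flat candidate as unresponsive in this assay, because the trace does not establish whether it binds. That distinction has no effect on her selection, and she can put the first aptamer into use.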